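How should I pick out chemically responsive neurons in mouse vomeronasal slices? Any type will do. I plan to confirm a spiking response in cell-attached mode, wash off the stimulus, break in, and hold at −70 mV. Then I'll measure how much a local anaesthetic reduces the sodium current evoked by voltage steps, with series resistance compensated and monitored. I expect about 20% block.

Best answer: Drifting access can mimic block, but your monitoring will catch that.

Any attempt to measure a modest percentage also depends on the starting signal, because a small share of a tiny response is lost in noise. Dilute urine evokes only 2–4 pA in these cells. People measuring block of the sensory current therefore do better to hunt for the scarce neurons that give about 500 pA to the steroid E1050.

Your sensory currents may be just as tiny, but they never enter the calculation. The stimulus only qualifies a cell, and your percentage comes from a sodium current of hundreds of picoamperes or more. So use 1:100 urine, which activates roughly 40% of neurons. Keep the cells that fire, wash, break in, and compare the step responses before, during and after the drug.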